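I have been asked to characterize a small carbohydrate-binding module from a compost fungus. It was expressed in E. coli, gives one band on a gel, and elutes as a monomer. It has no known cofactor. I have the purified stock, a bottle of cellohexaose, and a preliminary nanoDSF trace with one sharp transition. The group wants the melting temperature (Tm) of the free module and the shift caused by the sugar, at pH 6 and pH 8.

Before I call this module free, I need to know that nothing is holding it together. Leftover sugar comes to mind first, but I should not stop there. Even a protein with no metal site can collect zinc or other ions from reagents and equipment on its surface histidines, carboxylates and terminal amine. They can survive chromatography, and if they bind the folded state, they raise Tm. A clean gel and a sharp melt would not reveal them, so I need to compare untreated and Chelex-treated samples.

1. I will split the stock and leave half untreated.
2. I will wash the Chelex and equilibrate it in assay buffer until the pH holds, since fresh resin is alkaline.
3. I will treat protein, buffer and cellohexaose separately, mixing gently for an hour with about 50 mg of resin per mL. The sugar matters because a 0.1 mol% impurity at 10 mM would return 10 µM metal.
4. I will remove the resin, move everything into metal-free plastic, and recheck pH and protein concentration.
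5. At both pH values, I will melt treated and untreated protein, with and without sugar, in triplicate at matched concentration and ramp rate. Histidine binds metal better above about pH 6.5, so one pH cannot stand in for the other.
6. I will calculate the treatment effect as Tm(untreated) − Tm(treated), and the sugar shift as Tm(treated, with sugar) − Tm(treated, alone).

If the treatment effect clearly exceeds scatter, I will check that about 1 mM EDTA gives a similar Tm, that retreatment lowers it no further, and that one equivalent of the suspected metal raises it again. Recovery argues against damage, and ICP-MS can identify the metal.

How often this happens is not established, so I may find no difference. I will report the treated baseline and state the treatment, remembering that Chelex would leave any bound sugar in place.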